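One shared condition favours whichever candidate it happens to suit. I've just read two examples.

The medium and chemical cocktail used to turn fibroblasts into dopamine neurons give few such neurons from glial progenitors. Glia do much better in a different medium without the cocktail, possibly because they start closer to neurons.

Likewise, phage RNA polymerases are often ranked in the alkaline buffer of the standard T7 enzyme. Some peak sharply in mild acid, so useful ones get discarded unless the screen includes lower pH.

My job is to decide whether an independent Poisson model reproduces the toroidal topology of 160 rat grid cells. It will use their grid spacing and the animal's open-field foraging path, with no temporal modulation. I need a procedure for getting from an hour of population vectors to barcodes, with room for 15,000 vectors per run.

I too have candidates of different origin, and a setting that could underrate either. My medium, or pH, is the rule for keeping vectors. Its effect has to be known separately: recordings reveal their torus at the highest activity and mostly lose it in random samples, while plain Poisson models do the opposite. Either rule alone would hide that reversal.

I won't treat random points as impartial. My main analysis will run the 15,000 most active vectors and 15,000 random ones from both datasets, over about 20 simulations and draws. Since shared oscillations probably cause the difference, I'll add a simulation modulated at the recorded spectral peaks, which should respond to selection like the rat's cells.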